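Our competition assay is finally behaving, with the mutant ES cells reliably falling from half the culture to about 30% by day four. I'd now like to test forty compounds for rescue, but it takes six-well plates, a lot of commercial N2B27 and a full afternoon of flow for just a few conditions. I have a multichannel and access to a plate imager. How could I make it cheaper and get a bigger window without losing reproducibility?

I'd move to 96-well plates and image fluorescently labelled nuclei daily. Start from your current cells per square centimetre (about a thirtieth of the cells per well), and feed 150 to 200 microlitres daily, leaving a little behind to protect the cells. Homemade N2B27, tested as one large batch, cuts costs further.

For a bigger window, pilot your current density, half and a quarter of it, 50% and 25% starting mutants, and a day five or six endpoint. A higher wild-type share often strengthens elimination, but crowding can protect mutants, probably by depleting the proline needed to kill them. This varies between labs, so check which density gives the most elimination with healthy monocultures. Check a few wells by flow, and use that instead if colonies pile up too much to count.

Screen in triplicate with DMSO controls on every plate and PBS in the edge wells. Include monocultures and absolute counts, since compounds that merely slow wild types will look like rescue.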